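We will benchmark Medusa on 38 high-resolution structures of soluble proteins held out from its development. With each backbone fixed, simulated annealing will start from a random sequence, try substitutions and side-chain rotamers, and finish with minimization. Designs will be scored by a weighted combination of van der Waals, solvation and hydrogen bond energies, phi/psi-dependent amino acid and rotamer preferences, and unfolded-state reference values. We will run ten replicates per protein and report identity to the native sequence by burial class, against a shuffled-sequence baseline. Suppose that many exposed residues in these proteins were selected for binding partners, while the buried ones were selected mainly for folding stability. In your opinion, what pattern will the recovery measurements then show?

It helps to consider what each residue experiences during annealing. A buried side chain sits in a cavity shaped by the native backbone, and as its neighbours settle, most substitutions clash, leave a void or bury an unsatisfied polar group. Your score penalizes much the same things that selection for stability did. An exposed side chain sees mostly implicit solvent. The partner that it evolved to contact is absent, so many replacements score as well or better.

One concern is that recovery could come from the phi/psi-dependent preferences rather than from physical interactions, and a shuffled baseline would not separate these. Those preferences will certainly help with glycine at positive phi and with some prolines. To explain the core advantage, however, they would have to distinguish leucine from phenylalanine, methionine or alanine at very similar backbone angles, which they do poorly. They also operate on the surface. I expect them to raise recovery in every class without producing most of the burial gradient. A run with only the statistical and reference terms would measure their share.

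The other concern is interpretation. Exposed positions tolerate many residues even without any selection for binding, so low surface recovery would be consistent with your supposition without demonstrating it. That limits the conclusion, but it pushes the pattern in the same direction.

I expect recovery to be highest in the core, intermediate at partly buried positions and lowest on the surface. Rough estimates are 45 to 60% identity for buried residues, 15 to 30% for exposed ones and 30 to 40% overall, against about 6 to 8% for shuffled sequences. Your ten replicates should converge in the core, with mostly conservative hydrophobic swaps, and vary more on the surface. Exposed glycines and prolines should be recovered comparatively well, while binding residues, particularly exposed hydrophobic ones, will often be replaced.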